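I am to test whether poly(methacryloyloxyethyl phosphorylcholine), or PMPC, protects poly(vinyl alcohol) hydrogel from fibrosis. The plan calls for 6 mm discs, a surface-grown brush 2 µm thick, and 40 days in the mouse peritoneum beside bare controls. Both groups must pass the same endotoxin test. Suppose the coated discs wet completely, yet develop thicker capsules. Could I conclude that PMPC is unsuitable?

Contamination is the first thing anyone would blame, but the endotoxin test covers that. What bothers me is that we would judge a treatment from one very heavy application. A process driven far enough often starts doing damage that outweighs its benefit. In bacterial mating, for instance, adding excess donors to deliver an editing plasmid can yield fewer edited cells, because recipients are engaged repeatedly and die.

Our heavy application is chain growth. If we have overshot, the capsules will understate what PMPC can do, and I would discard a useful polymer because of how we grew it.

So I could condemn only this coating. On this gel, micrometre PMPC brushes can provoke far more fibrosis than no coating despite perfect wetting, probably because they roughen the surface. Brushes of about ten units stay smooth and can prevent encapsulation. I will add such a group, using 50 mM sacrificial initiator in solution with 500 mM monomer. Its contact angle should barely move, so I will confirm grafting by surface phosphorus. Before surgery I will check by optical profilometry that it is no rougher than bare gel, and I will judge PMPC only after comparing capsules in all three groups.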